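A lizard carrying two blood parasites can give a clean sequence from just one. PCR primers meant for Hepatozoon copy its relative Schellackia more readily, so the intended target disappears behind the favoured product.

Similarly, assemblies built first from short reads can omit whole gene clusters from GC-rich bacteria despite deep sequencing, possibly through library bias or collapsed repeats. In both cases, the output reflects ease of recovery as well as presence.

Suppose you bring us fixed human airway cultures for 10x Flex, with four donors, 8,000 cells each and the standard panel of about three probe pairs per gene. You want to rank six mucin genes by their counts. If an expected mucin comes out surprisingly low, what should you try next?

Your ranking compares targets that are each recognised by different sequences. Wherever recognition is uneven, poorly recovered targets look scarce, and extra sequencing samples the same distortion. Here the probes correspond to the primers, and your mucin may be the overlooked parasite. With one working probe, it could read about threefold below an equally abundant gene with three. Unlike the lizard's single trace, however, Flex keeps each probe's result, so you can investigate without another run.

Flex probes for one gene can differ more than a hundredfold, for reasons still untested, and one may supply nearly everything. Ask us for the raw probe-by-barcode matrix, keep real cells, and calculate each probe's mean across all donors, including zeros. Consider dropping probes below 20% of their gene's best and averaging the rest before normalising. This isn't proven to improve accuracy, so compare the new ranking with the original, and treat any mucins that swap places as unresolved.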